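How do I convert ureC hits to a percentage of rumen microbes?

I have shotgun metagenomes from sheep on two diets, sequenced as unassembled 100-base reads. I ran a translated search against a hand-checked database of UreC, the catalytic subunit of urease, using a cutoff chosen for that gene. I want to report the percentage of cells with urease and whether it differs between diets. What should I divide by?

Your reads cover only about 33 amino acids each, and you have searched for just one subunit. At that length, a piece of a different enzyme can pass as UreC, which belongs to a large family of related hydrolases. Checking the database by hand does not prevent this. A lone marker can be off by as much as an order of magnitude, particularly if carriers are uncommon, and a diet effect could simply reflect a change in the organisms supplying stray hits.

Start by adding ureA and ureB. Verify that they accompany ureC in rumen reference genomes, and note copy numbers and any gene fusions.

Run each search on its own, then calculate:

Percentage = 100 × (hits ÷ length ÷ average copies per carrier) ÷ S

Here S is the average of hits ÷ length over several universal single-copy genes.

The important part is the comparison. Within one sheep, the three percentages should be about equal, give or take counting noise and the variation among your single-copy genes. They should also come from the same organisms, so make a table of best-hit taxa for each subunit and diet. A taxon with abundant ureC and no ureA is suspect. Redo the calculation using taxa backed by every subunit.

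If one gene stays high, tighten the identity threshold and query its reads against a broad protein database. See whether they crowd onto one short region, and examine flanking genes if you can assemble them. The right correction should pull the estimates together. Do not assume that ureC is at fault, because spurious matching is only an inference until checked, and poor reference coverage could make another subunit too low.

Test the diet effect for each gene, and claim it only if all three concur. Two can share the same bad matches. If they still conflict, publish all three and lean provisionally toward the lower values with credible taxonomy. None of them measures urease activity.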